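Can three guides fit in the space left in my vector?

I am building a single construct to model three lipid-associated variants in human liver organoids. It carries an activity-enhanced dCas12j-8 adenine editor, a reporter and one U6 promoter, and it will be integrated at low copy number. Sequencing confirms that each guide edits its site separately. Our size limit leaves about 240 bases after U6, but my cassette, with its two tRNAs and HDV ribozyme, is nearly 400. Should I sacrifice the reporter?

Hold on to the reporter, because the guides themselves fit. The length you need is guide number × (repeat + spacer), plus about seven bases for starting and ending transcription. Three 36-base repeats, each followed by a 20-base spacer, come to about 175 bases before cloning ends.

Everything else in your cassette rests on the assumption that a RuvC-dead protein needs its guides cut out by added elements. RuvC is indeed required for Cas12j array processing in a test tube. Nevertheless, the engineered dead editor works about as well from three plain repeat-spacer units as from separate guides in transfected HEK293T cells, and editing persists without the HDV ribozyme.

Organoids and low-copy expression both lie outside that small evidence base, so run a pilot with your actual delivery method. Include the stripped-down array, the individual guides and their mixture, matching editor and total guide dose as closely as possible. Compare A-to-G conversion at identical positions across replicates. At low copy a mixture puts few guides in each cell, so give weight to the individual controls too. Spend space on a terminal repeat, ribozyme or tRNAs only if the array underperforms.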